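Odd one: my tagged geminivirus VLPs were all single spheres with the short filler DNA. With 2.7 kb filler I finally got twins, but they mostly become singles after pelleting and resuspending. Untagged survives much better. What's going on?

Most likely the tag disrupts the waist and your twins are "doubles", two separate shells probably tethered by the longer DNA and easily pulled apart. Getting only singles with short filler fits, provided untagged makes twins with it. The coat protein's N-terminal region helps form the waist contacts, making a tag there especially suspect.

Check your images from before pelleting, scoring blind alongside untagged, which can also make doubles. True twins have a straight dividing line across their full width, while doubles have two rounded outlines. Use 2D class averages if unsure. If only untagged has true twins, gentler handling won't fix it.

If the junctions look normal, the twins may just be fragile, and I'd stop pelleting. Spin onto a dense cushion, such as 50 to 60% iodixanol beneath a lighter layer, and collect the interface, or load clarified extract straight onto a gradient. Remove the medium by dialysis, keep everything cold, and use wide-bore tips without vortexing. To concentrate, use a 100 kDa centrifugal filter in short, slow spins.

Another candidate is the resuspension buffer, if it differs from the extraction buffer. A change in pH or salt, or added EDTA, could tip a marginal interface over, in which case keep the original buffer throughout. To distinguish these, split one prep four ways: leave one untouched, dialyse one into resuspension buffer, pellet one and resuspend it in its own supernatant, and put one on a cushion. Grid them together at similar concentrations, with untagged alongside, and count a couple of hundred particles each as twins, doubles, singles or ambiguous. If even the untouched sample deteriorates, blot for clipping, add protease inhibitors and work faster.

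Blot the supernatant and any undissolved pellet too. Tagged pairs might be aggregating and staying behind, leaving you with the singles that were already there. Good protein recovery with more singles means breakage, whereas poor recovery points to selective loss. The cushion should help with either.

If the pairs are all doubles, or gentle handling isn't enough, try a smaller or relocated tag, or coexpress untagged protein, starting at about three parts to one tagged. For imaging alone, fixing with 0.1% glutaraldehyde for ten minutes in an amine-free buffer before concentrating, then quenching with Tris, should help preserve pairs of either kind.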